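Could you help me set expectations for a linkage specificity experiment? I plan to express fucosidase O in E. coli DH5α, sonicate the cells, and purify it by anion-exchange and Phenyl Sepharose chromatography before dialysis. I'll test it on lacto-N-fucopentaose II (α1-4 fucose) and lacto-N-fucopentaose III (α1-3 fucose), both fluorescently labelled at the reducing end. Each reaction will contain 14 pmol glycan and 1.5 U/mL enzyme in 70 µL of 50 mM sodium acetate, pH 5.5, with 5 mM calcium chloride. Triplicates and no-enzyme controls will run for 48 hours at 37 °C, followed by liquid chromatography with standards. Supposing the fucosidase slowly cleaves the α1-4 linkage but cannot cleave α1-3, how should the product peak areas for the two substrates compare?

Let's imagine we got the wrong answer despite clean no-enzyme controls. Those controls cannot see anything arriving with the enzyme, so we should look at host glycosidases that survive purification.

Could a host fucosidase give us false α1-3 cleavage? Laboratory E. coli K-12 strains such as DH5α are not known to have that activity, so this is unlikely.

Could β-galactosidase destroy our product once the fucose is gone? It would have to remove much of the exposed terminal galactose to hide a peak. DH5α lacks functional LacZ unless the vector supplies the alpha fragment. Even then, LacZ would need to survive two columns and work at an unfavourable pH on submicromolar glycan. Any trimmed product would also keep its label and appear as an extra peak, so we would notice.

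We should therefore expect lacto-N-fucopentaose II to give a clear lacto-N-tetraose peak, probably with substrate remaining, while lacto-N-fucopentaose III gives no lacto-N-neotetraose above its control. Each molecule retains one fluorophore, and released fucose is invisible, so product area divided by product plus substrate area estimates conversion. The α1-4 product area should be larger, although we cannot predict its size without a rate.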